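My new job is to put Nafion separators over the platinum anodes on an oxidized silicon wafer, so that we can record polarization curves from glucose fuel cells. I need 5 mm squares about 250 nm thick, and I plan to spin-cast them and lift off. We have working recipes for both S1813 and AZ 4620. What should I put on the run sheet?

My instinct is 1–2 µm of resist, since that already clears the dry film and deep wells might collect liquid. But this film goes on wet, and going much thicker, to 15–20 µm, helps Nafion pattern and lift off. I have only anecdotal grounds for that, so I'll check for intact resist after coating and whole, separate squares afterward. A comparison with thinner resist would come first if switching cost serious development or needed resolution, but it costs me neither. I'm specifying 18 µm of AZ 4620.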